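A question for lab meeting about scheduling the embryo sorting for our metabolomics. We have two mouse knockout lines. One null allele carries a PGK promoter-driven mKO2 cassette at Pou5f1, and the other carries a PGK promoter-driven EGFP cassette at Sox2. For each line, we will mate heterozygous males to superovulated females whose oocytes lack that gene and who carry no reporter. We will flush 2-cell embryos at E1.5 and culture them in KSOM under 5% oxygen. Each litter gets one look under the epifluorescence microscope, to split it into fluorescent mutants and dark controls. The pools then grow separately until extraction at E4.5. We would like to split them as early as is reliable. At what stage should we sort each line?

The mothers carry no reporter, so all fluorescence must come from the paternal allele after genome activation at the 2-cell stage. Sorting at the flush is therefore hopeless. With only one look, any mutant that has yet to brighten will end up contaminating the control pool.

It is tempting to allow a day for protein to accumulate and sort both lines at eight cells, since PGK is considered constitutive. But that reputation comes from stem cells and somatic cells. Cleavage embryos have had little time to accumulate anything, and I would not count on a glycolytic promoter being strong in them. These cassettes also sit within developmentally regulated genes, whose chromatin and enhancers could determine when they become bright.

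That makes the lines different. Zygotic Pou5f1 rises around the 8-cell stage throughout the embryo, whereas Sox2 rises later, in the inner cells of the morula and then the inner cell mass. I would expect the green signal to arrive later, and possibly in fewer cells, even though EGFP matures faster.

Low oxygen could slow chromophore formation, particularly for mKO2, but 5% is far from anoxic, so I would allow some extra hours without changing the culture. Both insertions are autosomal, so paternal X inactivation is irrelevant. Both mutants should also compact and cavitate, so waiting should not lose them. Nor does early separation help the metabolomics much, since extraction is at E4.5 regardless.

I would schedule the Pou5f1 mKO2 sort at the late morula stage, around E3.0 to E3.25, and the Sox2 EGFP sort at the blastocyst stage, around E3.75. Before collecting real samples, I would sort one spare litter per line at those times and genotype the embryos individually, looking especially for mutants among the dark ones. I am fairly sure that eight cells is too early to trust, but only moderately sure of these exact times, because the locus effect is my inference.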